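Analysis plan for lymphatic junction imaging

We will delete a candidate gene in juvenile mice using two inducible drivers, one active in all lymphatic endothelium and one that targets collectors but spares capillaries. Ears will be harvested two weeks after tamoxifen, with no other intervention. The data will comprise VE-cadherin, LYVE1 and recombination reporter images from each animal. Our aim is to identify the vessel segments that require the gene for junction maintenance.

Conventional analysis treats unrecombined capillaries as normal, but severe collector disruption can disorganize their buttons within our two-week window. We will therefore measure button length, spacing and orientation in both lines, comparing per-mouse values with capillaries from tamoxifen-treated control littermates. If spared capillaries are abnormal, the pan-lymphatic phenotype will not be reported as cell-autonomous without sparse or capillary-restricted deletion that leaves collectors healthy. Because evidence for the indirect effect is limited to images, we will also verify capillary reporter status, establish which segment changes first, and test tracer drainage.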